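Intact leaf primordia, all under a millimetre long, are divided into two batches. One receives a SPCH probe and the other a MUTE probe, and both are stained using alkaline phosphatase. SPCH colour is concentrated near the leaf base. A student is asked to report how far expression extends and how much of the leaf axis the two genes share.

**1. Can the edge of the colour serve as the SPCH boundary?**

No. Isolated expressing cells beyond it may stay unstained, probably because the colour reaction is too insensitive. Losing them would reduce both the domain length and the stretch shared with MUTE.

**2. What should the student do to locate that boundary?**

The student should detect DIG probes by tyramide amplification. Hybridized, washed tissue is quenched with hydrogen peroxide and blocked. It then receives mouse anti-DIG, peroxidase-conjugated goat anti-mouse and Alexa Fluor 488 tyramide, with washes between them. After two days of clearing in ClearSee containing 1% Calcofluor White, the entire primordium is imaged confocally. A positive epidermal cell contains clustered dots that sense controls lack. Its position is its distance from the base divided by primordium length.

**3. Is fluorescence worthwhile when each batch has only one probe?**

Yes, because its main benefit is revealing isolated cells. Separate batches are enough to compare regions. Both probes are needed together only to show that one cell expresses both genes.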